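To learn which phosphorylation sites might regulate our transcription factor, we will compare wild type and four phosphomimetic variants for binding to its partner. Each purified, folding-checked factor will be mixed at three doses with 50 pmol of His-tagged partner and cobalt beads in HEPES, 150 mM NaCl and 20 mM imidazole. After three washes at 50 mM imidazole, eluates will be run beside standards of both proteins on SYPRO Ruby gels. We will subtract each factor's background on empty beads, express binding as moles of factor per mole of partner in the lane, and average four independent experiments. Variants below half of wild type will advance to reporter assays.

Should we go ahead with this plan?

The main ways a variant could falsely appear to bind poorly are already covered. Could a variant falsely appear to bind well, though? Washing cobalt at 50 mM imidazole may strip some partner, and dividing by what remains is a fair correction only if that loss is unrelated to binding. If the factor bridges two tagged partners or makes the tag more accessible, complexes could stay on the beads better than free partner. Wild type would then have the larger denominator. A variant recovering a quarter as much factor and half as much partner would score 50% and fail to advance. This is only a possibility for your pair, but four replicates would all share the bias.

Run the pull-downs, but change the calculation. Compare background-subtracted factor at the fixed 50 pmol input, with matched doses and equal fractions loaded, and apply your cutoff to that. Add a partner-only sample to each experiment and plot partner recovery separately. If it tracks dose or variant, it cannot serve as a loading control. If it stays level, your original ratio is also reasonable.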